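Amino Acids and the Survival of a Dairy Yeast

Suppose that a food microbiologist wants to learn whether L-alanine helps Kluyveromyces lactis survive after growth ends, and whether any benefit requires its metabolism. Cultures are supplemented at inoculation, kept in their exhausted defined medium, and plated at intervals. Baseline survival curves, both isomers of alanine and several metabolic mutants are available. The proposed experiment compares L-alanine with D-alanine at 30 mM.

Survival curves of this kind arise from everything a supplement does to the cells and their medium, including effects nobody has identified. A mirror-image compound may therefore be active even when it cannot do the natural isomer's job. Serine in baker's yeast illustrates this. The D-isomer leaves lifespan unchanged at 5 mM but extends it at 10–30 mM, by less than the L-isomer. It nevertheless cannot replace L-serine for growth, and at 10 mM it does not alter pH. This knowledge rests on one strain and medium, so the behaviour of alanine in a dairy yeast must be measured afresh.

First, prepare independent cultures with each isomer at 5, 10, 20 and 30 mM, together with untreated cultures in the same run. The untreated group matters most, because two equally protective isomers would otherwise look like two useless ones. Include an osmolarity-matched control to assess the effect of added solute.

Second, estimate mean lifespans and calculate three differences, with confidence intervals, at every concentration. The total benefit is L minus untreated. The activity of the supposed control is D minus untreated. The stereospecific advantage is L minus D, which equals the total benefit only when D has no effect.

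Third, if an alanine-requiring mutant is available, see whether D-alanine restores its growth in dropout medium. Failure shows that D-alanine cannot replace the nutrient, while leaving degradation and other activities possible.

Fourth, measure pH and acetic acid separately, since one can change without the other. Unchanged readings do not establish unchanged survival.

Finally, test the metabolic mutants at a concentration where only L works, if one exists, and again at the higher concentrations. A requirement that is plain at a low dose can vanish at a high one. Compare each mutant with its own untreated cultures, since the mutation may alter lifespan, and confirm that it still responds to glucose restriction if the parent strain does.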